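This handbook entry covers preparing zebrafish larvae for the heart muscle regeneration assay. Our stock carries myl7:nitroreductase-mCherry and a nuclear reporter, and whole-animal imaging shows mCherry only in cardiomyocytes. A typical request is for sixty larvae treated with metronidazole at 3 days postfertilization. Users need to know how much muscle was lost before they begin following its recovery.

Use the standard metronidazole bath.

1. Check the expression pattern. Bathing confounds cardiac results when a driver such as gfap also labels the nervous system, and caudal vein injection can then favor the heart. This stock expresses the enzyme only in the intended cells, so injection would add handling without improving selectivity.
2. Sort larvae for similar fluorescence and randomize them, because expression level affects sensitivity.
3. Prepare fresh metronidazole in embryo medium, piloting 5 to 10 mM for 24 hours. Cover the dishes because the drug is light sensitive.
4. Include transgenic siblings in vehicle and nontransgenic siblings in drug. These provide the baseline and reveal toxicity unrelated to ablation.
5. Rinse several times in fresh medium so that recovery has a defined start.
6. Image at fixed settings, subtract background and calculate loss as 1 − treated mean / vehicle mean. Count nuclei as well, since dimming alone does not prove cell death.
7. Image again the next day, because cells may continue dying after washout.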